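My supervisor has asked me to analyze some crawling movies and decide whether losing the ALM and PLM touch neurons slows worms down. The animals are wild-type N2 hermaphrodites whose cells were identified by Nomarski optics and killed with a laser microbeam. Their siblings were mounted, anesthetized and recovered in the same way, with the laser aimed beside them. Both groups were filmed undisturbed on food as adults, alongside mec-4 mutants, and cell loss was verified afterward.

Could my control animals have lost the function I am testing already? That worry arises with a tool such as miniSOG, whose expression in touch neurons can slow crawling before any light is applied. Treated and untreated siblings may then look alike because they share a defect. Experience with that varies between labs, and anyone using such a line should check its dark carriers against noncarriers.

These worms are plain N2, however, and the cells were found by their appearance. Nothing foreign is expressed in them, so there is no carrier baseline to investigate. The mock-operated siblings cover mounting and anesthesia and are the right reference.

I will go ahead with ablated minus mock-operated speed, and give a confidence interval that accounts for plate and day. Quiet, feeding hermaphrodites are suitable for seeing lethargy, and the mec-4 movies will tell me whether the tracker picked it up.

A clear drop will support a role for these cells. If the interval sits tightly around zero and the mutants are slow, I will report that removing ALM and PLM had little effect under these conditions.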